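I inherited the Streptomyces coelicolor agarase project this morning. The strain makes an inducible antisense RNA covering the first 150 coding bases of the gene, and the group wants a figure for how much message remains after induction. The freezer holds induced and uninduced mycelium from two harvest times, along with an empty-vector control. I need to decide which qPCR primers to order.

A fragment of mRNA counts just as well as a whole one in qPCR, provided it contains the amplicon. My usual mid-gene pair could therefore mislead me. If the message is cut where the antisense binds and the tail lingers, I would report no knockdown.

Could I stay within the first 150 bases? No, because then I would also count the antisense and any leftover plasmid.

So my main product has to cross +150. I will order a forward primer near +25 and a reverse near +220, a site the construct lacks. I will confirm that chromosome-free plasmid gives no meaningful product and that inducer does not shift the empty-vector signal.

For both harvests, I will make random-primed cDNA from DNase-treated RNA and calculate 2^(−ΔΔCt), taking ΔΔCt as induced minus uninduced after subtracting each sample's reference Ct.

I cannot assume the tail survives in Streptomyces, since the evidence is sparse and labs disagree. A second amplicon near +350, reported separately, will check that. If only the boundary signal drops, the loss is local. If neither drops despite antisense expression, I will measure agarase activity.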